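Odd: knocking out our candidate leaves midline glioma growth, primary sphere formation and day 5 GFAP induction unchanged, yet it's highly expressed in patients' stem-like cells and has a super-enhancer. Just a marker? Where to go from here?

It could be just a marker, since super-enhancers don't guarantee dependency, but stem medium and day 5 GFAP can miss a role in resisting differentiation. I'd proceed in this order:

- Confirm protein loss, because exon skipping or unedited cells can preserve function, and check that parental cultures express it at patient levels.
- Keep a million cells per T25 in 10% serum without growth factors for at least four to five weeks, retaining floating cells, then count spheres. After flattening and die-off, H3K27M controls can regrow spheres while knockouts may not. Pilot your controls, since some lines never do.
- Run limiting dilution assays over three serial passages, including reduced EGF and FGF2, since rich medium can mask dependencies.
- Restore growth factors after prolonged serum to test commitment.
- Use RNA sequencing to look for state shifts or a compensating paralog worth knocking out too. Analyze spheres and adherent cells separately, because adherent controls can silence the gene and resemble knockouts.

If anything shifts, confirm it by rescue and test orthotopic engraftment and invasion. If two models show nothing, I'd call it a marker, unless its biology suggests a microenvironmental role.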